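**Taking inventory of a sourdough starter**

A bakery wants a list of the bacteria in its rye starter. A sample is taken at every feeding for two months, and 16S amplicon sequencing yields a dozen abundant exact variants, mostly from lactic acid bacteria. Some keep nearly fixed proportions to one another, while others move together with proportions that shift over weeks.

A bacterium can carry several different 16S copies, so twelve variants need not mean twelve organisms. Fixed proportions cannot settle the number. Two species regrown on the same schedule may keep the same balance, while copies that share cells may shift as strains with different copy ratios replace each other.

Use correlation, in both reads and relative abundance, to choose pairs for examination. Assign each sequence a taxon and measure the identity between the two. Then search both against whole genomes of those taxa and their neighbors, noting the best full-length hits in each genome.

List a closely tracking pair once if a single genome contains both sequences exactly, at separate positions. List two organisms if each fits a different taxon and misses the other's genomes by much more than their internal copy differences, typically no more than about 1%. For similar sequences never found together, give both possible totals.

This procedure has had little validation, and where starter species have few genomes, merges remain provisional. Sequencing colonies from the starter itself provides the direct check.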